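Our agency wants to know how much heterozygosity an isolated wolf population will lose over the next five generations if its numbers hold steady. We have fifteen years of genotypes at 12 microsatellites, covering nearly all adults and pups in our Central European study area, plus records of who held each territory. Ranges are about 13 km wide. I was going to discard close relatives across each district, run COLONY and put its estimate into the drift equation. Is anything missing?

The distance over which you discard relatives could dominate your forecast. Fewer siblings ought to mean a higher effective size (Ne), yet in a near-census, thinning over about twice the territory scale can lower the estimate by around 40%. That would inflate the predicted loss per generation by about two thirds. The cause is untested and the evidence narrow, so check as you go.

1. Split your records into three five-year generations.
2. Simulate pairs of known kinship from your allele frequencies to set a first-degree relatedness threshold, such as 0.45.
3. Drop one member of such pairs only within about 13 km, your home range.
4. Run COLONY's full-likelihood method with the appropriate mating system, keeping the sample of the same order as Ne.
5. Repeat at, say, 8 and 25 km, reporting every estimate and sample size. Random subsamples of equal size help show whether sample loss explains a decline. A difference between cutoffs is never a population trend.
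6. Calculate demographic Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, and k and V are the mean and variance of lifetime offspring that gain territories, from completed lives only. Favour the distance that tracks this across periods, using each period's final years if numbers were growing. If life histories are inadequate, use the pack count as a rough benchmark.
7. Cross-check with linkage disequilibrium estimates within local genetic groups, each no larger than a circle with a radius of twice the local mean dispersal distance. Pooling structured groups can give values several times too low. Sum the local estimates if FST is below about 0.2, and look for rough agreement with COLONY.

Finally, use the latest checked Ne to calculate the fraction lost, 1 − (1 − 1/(2Ne))^5, and repeat with its confidence limits.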